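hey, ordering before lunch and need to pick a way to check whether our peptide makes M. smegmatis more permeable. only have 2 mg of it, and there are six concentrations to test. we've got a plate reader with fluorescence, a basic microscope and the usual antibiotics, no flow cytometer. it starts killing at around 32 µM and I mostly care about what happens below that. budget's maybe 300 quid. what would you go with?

I'd go with ethidium bromide uptake on the plate reader. It's standard for M. smegmatis and picks up sublethal changes. Order ethidium bromide solution, black 96-well plates and verapamil, which should fit your budget.

- Wash mid-log cells into PBS with 0.05% Tween 80 and 0.4% glucose. Use 100 µL per well at a final OD of 0.4, with 1 µg/mL dye.
- Test 1, 2, 4, 8, 16 and 32 µM. Three runs in triplicate use under 0.2 mg of a 2 kDa peptide. Dilute it in low-binding tubes.
- Read at about 530 nm excitation and 590 nm emission every two minutes for an hour at 37°C, and compare initial slopes.
- Include vehicle, heat-killed cells, peptide plus dye without cells, and verapamil at about 50 µg/mL as an efflux inhibitor control.
- Plate for CFU from matching wells, because the killing threshold can shift with buffer and cell density.

Blocked efflux also raises the signal, so back up a positive by checking whether 4 or 8 µM peptide lowers the rifampicin or vancomycin MIC. A fourfold drop supports a leakier envelope. That's also your fallback if the peptide interferes with fluorescence.

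SYTOX Green is better if you specifically want inner membrane damage, but it may show little below the killing concentration.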